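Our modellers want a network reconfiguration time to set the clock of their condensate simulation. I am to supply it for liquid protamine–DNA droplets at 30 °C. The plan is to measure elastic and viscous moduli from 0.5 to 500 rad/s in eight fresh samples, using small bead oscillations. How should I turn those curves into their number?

Being asked for one number tempts me to assume one process. But leaving a contribution out of the equations doesn't remove it from the data, and it ends up lodged in whichever parameter can move. I remember this from brain perfusion imaging, where treating cerebrospinal fluid as silent hands its signal to grey matter and exaggerates blood flow there.

If I inverted the crossover frequency, I would be treating conformational motion as silent. Two equally viscous modes at 20 and 300 ms would give me about 23 ms, and the simulation's clock would be wrong thirteenfold.

The crossing leans towards the fast mode once its viscosity is above roughly a quarter of the slow mode's, and I don't know my ratio. I'll therefore fit two Maxwell components to both moduli, using shared nonnegative parameters and logarithmic residuals, and check whether a simpler model does as well. If the slow relaxation is poorly constrained, I'll measure below 0.5 rad/s. The modellers will get the slower time, with an interval bootstrapped from the eight samples.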